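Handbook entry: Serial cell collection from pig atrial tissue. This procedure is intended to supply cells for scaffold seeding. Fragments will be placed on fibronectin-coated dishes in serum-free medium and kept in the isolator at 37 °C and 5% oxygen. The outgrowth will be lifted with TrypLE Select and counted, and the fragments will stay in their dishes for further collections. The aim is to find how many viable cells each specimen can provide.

1. Record viable counts for each collection separately. Human atrial explants grown this way give a normal first harvest and then very little, and recoating gives them a robust second one. That behaviour is not established for pig tissue.
2. Inspect the dishes before discarding anything. Clumps or bare plastic should make you suspect poor adhesion, because cells can still be emerging from tissue that looks spent.
3. If repeat yields fall, divide the next specimen equally among replicate dishes, so that both treatments start with the same material.
4. After the first collection, cover the surface of half the dishes with 10 µg/mL fibronectin in saline for 30 minutes, then replace it with complete serum-free medium. The enzyme probably removes the original coating, which refeeding would not restore.
5. Only refeed the other half, to show what the tissue yields unaided.
6. Harvest every dish after the same interval and compare viable counts. Adopt recoating if it improves the yield, and stay with plain refeeding wherever repeat yields hold up.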